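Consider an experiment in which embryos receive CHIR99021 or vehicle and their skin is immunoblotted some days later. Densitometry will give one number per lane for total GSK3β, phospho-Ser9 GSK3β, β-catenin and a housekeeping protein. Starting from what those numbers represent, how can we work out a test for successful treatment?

A band's intensity reflects both how much sample reached the membrane and how much of that protein the sample contained. Within the linear range, signal is proportional to loading times abundance.

Dividing by a reference cancels loading, but leaves a fair comparison only if treatment doesn't move the reference. GSK3β fails that condition. In embryonic goose skin its signal is reduced four to twelve days after dosing, for unknown reasons, and then recovers or overshoots. Other systems need their own check. It follows that neither equality nor a decrease can be required.

Use an independent reference, A, such as β-actin checked against a total-protein stain. Calculate T/A for total GSK3β, P/A for phospho-Ser9 and B/A for β-catenin.

The ratio P/T doubles if T halves at constant P, so report both bands. The drug also needs no Ser9 phosphorylation, which rules that out as a test.

Finally, GSK3 marks β-catenin for destruction, so inhibition should raise B/A. Try that first, and adopt it if treated replicates separate from vehicle variation at your dose and time.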